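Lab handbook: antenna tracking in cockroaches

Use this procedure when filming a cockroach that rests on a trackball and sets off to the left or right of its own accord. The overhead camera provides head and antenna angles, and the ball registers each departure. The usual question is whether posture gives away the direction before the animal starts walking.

Clips cut backward from departures can suggest advance warning where there is none. A slow, unbiased random walk shows the same early separation when aligned to actions it cannot forecast. Whether antennae behave like that needs checking in your own footage.

1. Save the whole video, because clips omit the occasions when a posture led nowhere.
2. Measure angles in evenly spaced windows from past frames only, so that later movement cannot leak in.
3. Label every window with the next departure's direction. Never choose or group windows by time until departure. This is the crucial step, because doing either conditions on the future.
4. Test the decoder on held-out stretches with their own departures, since neighboring frames are nearly duplicates.
5. Compare its accuracy with always guessing the animal's favored side, which needs no posture, and with the departure-aligned curve.
6. Write "predicts direction" if it beats that guess. If only aligned clips work, write "classifies departures" and give no moment of decision.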